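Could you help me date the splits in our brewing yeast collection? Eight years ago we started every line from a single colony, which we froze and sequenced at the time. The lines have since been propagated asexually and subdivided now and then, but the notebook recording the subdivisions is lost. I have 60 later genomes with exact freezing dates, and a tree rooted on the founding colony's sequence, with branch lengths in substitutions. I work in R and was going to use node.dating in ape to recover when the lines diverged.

Go ahead with node.dating. The concern with that workflow arises when nobody knows the root and rtt guesses it by regression, treating relatives as independent points. A bad guess puts branch times at odds with mutation counts, which is why joint root estimation is preferable for unrooted data. Your sequenced founder is the ancestor of every line, so there is nothing to guess. With a known root, node.dating meets the usual checks about as reliably as BactDating, treedater or LSD.

First, graph each genome's distance from the founder against its freezing date to see whether mutations accumulate measurably. Treat this as exploration, since a tight line cannot certify a strict clock.

Second, leave the root where it is. Get the rate with `mu <- estimate.mu(tree, dates)` and the node times with `estimate.dates(tree, dates, mu)`, listing dates in tip order and including the founder's.

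Third, use DiagnoDating to simulate mutations on the resulting timetree. Compare four summaries with your data: average branch length, its variance, the longest branch, and the share of length that is internal. Correct the p-values for false discovery rate.

Fourth, build an approximate posterior, because residuals from one optimised tree vary too little. Multiply the fitted durations by mu and give that tree a brief BactDating run under a continuous strict clock, fixing both the clock and coalescent rates. On each sampled tree, take every branch's observed count l and pick u uniformly between F(l−1) and F(l), with F the Poisson cumulative distribution of mean mu × duration. Apply the Anderson-Darling test to qnorm(u) against N(0,1), and quote the median p-value.

Finally, if a check falls below 0.05, inspect the unusual branches. Lines may have mutated at different rates, undergone mitotic recombination or gathered too few changes. Otherwise, report the divergence dates as estimates, since a clean check cannot prove them right.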